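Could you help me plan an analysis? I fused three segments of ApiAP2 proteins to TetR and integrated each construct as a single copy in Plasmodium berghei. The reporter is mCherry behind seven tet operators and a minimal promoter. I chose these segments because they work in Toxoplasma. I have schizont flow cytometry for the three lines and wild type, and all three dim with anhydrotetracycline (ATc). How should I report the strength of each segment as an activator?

The usual calculation credits each segment with the signal that ATc removes, but ATc releases the entire fusion from DNA, and in P. berghei TetR alone can drive a tet-operator reporter. An inert segment could give you the same dimming, however well it works in Toxoplasma.

The essential addition is a TetR-only line, integrated as a single copy with the same locus, promoters and mCherry reporter. Confirm by western blot that it makes about as much TetR protein as the fusion lines. Include wild type, a fusion line lacking operators and a constitutive reporter, and measure everything with and without ATc, gating schizonts on DNA content.

From the untreated means, calculate:

Fold activation = (fusion − wild type) / (TetR-only − wild type).

If the denominator is near zero, use fusion minus TetR-only. Call a segment active only if it significantly exceeds TetR-only across independent experiments, and report ATc repression separately as switch performance. For now, you can write that the lines show ATc-repressible expression and that each segment's contribution is undetermined.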